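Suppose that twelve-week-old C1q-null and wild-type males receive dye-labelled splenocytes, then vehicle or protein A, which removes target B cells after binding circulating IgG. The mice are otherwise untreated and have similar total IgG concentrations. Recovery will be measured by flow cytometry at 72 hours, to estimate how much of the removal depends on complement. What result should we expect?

The estimate treats everything that a mutant fails to do as the direct work of the missing part. But biological parts support one another, so a lesion often reaches beyond its intended target and inflates such estimates. Cutting a large piece from a protein can silence an activity located beside the cut, possibly by changing its shape, and the excised piece then looks indispensable.

In these mice, the bystander is probably the antibody pool, which has developed without C1q and on which protein A depends. That reasoning warns of a shortfall, though its size is a particular fact about this system: expect roughly half the normal depletion. It would be wrong to assign the lost half to complement, because suitable IgG brings knockouts up to about the control level. The evidence is limited, and rescue does not prove that their own antibodies are abnormal.

Similar totals offer no protection, since equal amounts of different subclasses can support full depletion or none. To obtain an interpretable comparison, add mice of both genotypes given 1 mg of polyclonal human IgG from a single lot, intraperitoneally, a day before transfer. Include supplemented vehicle controls. Within each genotype and IgG condition, calculate 1 − (treated target recovery / mean vehicle recovery), and judge the need for C1q by whatever gap remains with IgG supplied.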